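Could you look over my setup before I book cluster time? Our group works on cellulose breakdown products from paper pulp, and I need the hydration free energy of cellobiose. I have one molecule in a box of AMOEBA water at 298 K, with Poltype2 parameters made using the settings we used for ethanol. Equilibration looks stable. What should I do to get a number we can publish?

Start with the parameter file. Alcohol settings usually scale hydroxyl oxygen quadrupoles to 0.7 or 0.6. These quadrupoles help represent lone pairs, so reducing them weakens hydrogen bonding. At 0.7 you lose roughly 1 kcal/mol of favorable hydration per hydroxyl, and cellobiose has eight.

Compare your final quadrupoles with the gas-phase values. Wherever they were reduced, divide every component by the factor applied. Add no scaling to the hydrogens, and leave your ethanol model as it is.

Then calculate the free energies of switching off each interaction and combine them:

ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water).

Use three replicates for the uncertainty, because bootstrapping understates it. Expect to land within a couple of kcal/mol of −40. That expectation assumes grid-based distributed multipole analysis, so recheck it if you used another scheme.

Sugar reference values are uncertain, so examine hydrogen bonding and dilute diffusion too. Validate again before going above about 0.5 mol/kg, since full quadrupoles worsen the already slow diffusion of concentrated glucose.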